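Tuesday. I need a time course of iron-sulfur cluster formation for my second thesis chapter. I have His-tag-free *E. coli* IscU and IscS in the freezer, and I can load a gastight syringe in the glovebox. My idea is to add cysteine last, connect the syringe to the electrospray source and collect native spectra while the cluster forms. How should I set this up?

Whatever I spray must also support catalysis, and my default, ammonium acetate, inhibits this assembly. I could end up blaming good protein.

So cuvettes come first. I'll follow 456 nm anaerobically for about 25 minutes in ammonium acetate, ammonium formate and Tris/NaCl, with identical reactant concentrations and a measured pH of 8.0.

Acetate stays only if it matches Tris/NaCl. If formate clearly beats it, I'll infuse in 200 mM formate and check the trend against absorbance. If both lag equally, I'll react in Tris/NaCl and exchange timed samples into acetate.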